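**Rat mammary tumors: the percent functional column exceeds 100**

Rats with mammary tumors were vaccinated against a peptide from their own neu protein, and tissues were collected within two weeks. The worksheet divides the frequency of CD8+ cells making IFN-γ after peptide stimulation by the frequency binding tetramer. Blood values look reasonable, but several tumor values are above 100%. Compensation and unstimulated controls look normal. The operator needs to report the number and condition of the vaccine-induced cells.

Delete that column, report both frequencies, and measure function separately. The calculation assumes that every specific cell binds tetramer. Stable binding needs enough receptors of sufficient affinity, which freshly primed, self-reactive cells in a tumor may lack. Prolonged, strong stimulation can still trigger them, and even a poor producer scores as positive. Staining can thus lose more cells than the cytokine assay does.

1. Perfuse the animals before removing tumors, and collect matched blood and spleen. Divide each suspension between the assays.
2. Stain one aliquot with tetramer, without stimulation. Give the other about 1 µg/mL peptide for five hours, adding brefeldin A one hour in.
3. Widen the gates to include CD3-low and CD8-low events, since responding cells reduce both markers.
4. Subtract each assay's background and plot the frequencies together. Calculate relative detection = tetramer-positive % ÷ IFN-γ-positive %. A result under one in tumor and close to one in blood points to local undercounting.
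5. Run tenfold peptide dilutions. Divide every response by the same sample's top-dose response, and verify a plateau. A tumor curve that lies lower at intermediate doses indicates reduced functional avidity.
6. Within IFN-γ-positive cells, compare IFN-γ intensity, TNF-α coproduction, and CD107a exposure between tissues. These readouts reveal defects that a positive count hides. Keep spleen in the comparison, because circulating cells may be partly impaired too.
7. Put some spleen through the tumor dissociation procedure to expose processing artifacts. Also measure surface T cell receptor on unstimulated cells, since the gap alone cannot separate low density from low affinity.

Support for this pattern is narrow, and its mechanism is inferred. No correction factor is established, so determine the gap in your own rats. High-affinity receptors or long-standing exhaustion may reverse it, and some cells can escape both assays.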